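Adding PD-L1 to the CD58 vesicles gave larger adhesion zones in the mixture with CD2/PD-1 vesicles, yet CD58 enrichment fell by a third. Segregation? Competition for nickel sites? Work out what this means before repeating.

My best bet is dilution over a larger contact. PD-1/PD-L1 adds adhesion, so a limited pool of CD2/CD58 bonds spreads across more area. A zone 1.5 times larger with the same number of bonds would lower their density by a third.

I may also be averaging two kinds of contact. PD-L1 can bind itself on nickel vesicles, so two CD58/PD-L1 vesicles could adhere with no CD2 to concentrate CD58.

Nickel competition comes next. It would reduce CD58 loading, although that alone shouldn't lower a contact-to-rim ratio much. It matters more if I measured raw intensity, or if stray PD-L1 displaced CD2 on the partner vesicles. Size-based segregation is least likely because both complexes span similar gaps.

I can check the existing images first. I'll set aside pairs with CD58 on both rims and see whether the drop remains. Then I'll integrate excess CD58 over each whole contact, comparing similarly sized vesicles. An unchanged total with similar free rims supports dilution. Dimmer rims on isolated vesicles point to competition, while CD58-poor patches within contacts suggest segregation, which labeled PD-L1 should fill.

For the repeat, I'll label the populations differently, keep total His protein constant with a nonbinding filler, stay below nickel saturation, wash before mixing and match osmolarity. I'll compare CD58 plus filler, CD58 plus PD-L1, and the latter with PD-1 blocked by a Fab, and image each population alone for self-binding. If blocking restores both area and enrichment, the effect needs PD-1 binding and isn't just loading. If enrichment stays low, I'll titrate the coating to match CD58 and CD2 densities across conditions.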